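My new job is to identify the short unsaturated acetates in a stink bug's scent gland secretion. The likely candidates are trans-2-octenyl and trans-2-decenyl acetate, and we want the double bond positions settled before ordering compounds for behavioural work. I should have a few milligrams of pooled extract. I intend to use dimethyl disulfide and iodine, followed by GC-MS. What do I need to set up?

Both candidates are allylic acetates. Some trans monounsaturated fatty chains of that kind give mostly two mono(methylthio) thioethers in place of the bis adduct. Those locate only a three-carbon unit, and could make one gland component look like two. I don't know whether short primary acetates follow suit, so standards come first.

I'll treat trans-2-decenyl acetate and methyl 8-acetoxy elaidate for four days and inject them unhydrolysed. Their respective masses would be 292 and 448 for bis adducts, 186 and 342 for thioethers, and 280 and 436 for tris products. If the short standard gives mainly bis adduct, I can read the bond directly, testing its acid stability before any hydrolysis. Otherwise I need the oxygen position independently, and I can adapt this lipid procedure.

1. I leave 1.4 mg overnight in 0.2 mL each of acetic anhydride and pyridine, then dry it. Any hydroperoxides become enones, which I reduce for 5 minutes with 5 mg NaBH4 and 18.6 mg CeCl3·7H2O in 0.125 mL methanol plus two drops of chloroform. I quench with aqueous ammonium chloride, dry and extract with chloroform.
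2. I give the dried extract four days at room temperature in 0.1 mL dimethyl disulfide and 0.025 mL iodine in ether (60 mg/mL), then add 5% sodium thiosulfate and extract with hexane.
3. I hydrogenate a separate 3.0 mg over Adams' catalyst in ethanol for 10 hours at room temperature.
4. I hydrolyse each in acetonitrile/HCl, using 0.45 mL acetonitrile and 0.05 mL 5 N HCl at 75 °C for 4 hours for the hydrogenated portion. Then I acetylate, methylate and run GC-MS.

A unit spanning carbons 1 to 3, with oxygen on carbon 1, would mean a 2-ene. My acetates are already volatile, so I'll omit hydrolysis and methylation and avoid evaporating to dryness. I will run the standards before committing any extract.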